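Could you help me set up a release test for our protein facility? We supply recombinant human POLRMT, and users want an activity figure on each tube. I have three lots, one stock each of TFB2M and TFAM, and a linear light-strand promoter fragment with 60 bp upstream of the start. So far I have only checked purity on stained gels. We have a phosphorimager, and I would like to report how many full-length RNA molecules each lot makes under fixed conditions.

Use an end-labeled RNA primer, which puts one label on each transcript it starts. The most important decision is which one to buy. Choose the trinucleotide matching +1 to +3, and use it with a labeled 5′ phosphate.

Its three bases are identical, so it looks likely to slip, yet it extends efficiently and specifically. The customary dinucleotide is the one that slips, and it can also add the +4 nucleotide prematurely to form a dead end. A +2 to +4 trimer seems better anchored but primes poorly. Either alternative could make a sound lot look weak. The size of that loss is not established, so you could not correct for it afterward.

1. Qualify the primer in two reactions. With only the repeated nucleotide, it should give no ladder. With only the +4 nucleotide, it should lengthen efficiently by one base.
2. Supply all four unlabeled NTPs and verify the run-off size on a denaturing gel. Adding one base does not prove that a primer can go further.
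3. Set up a reference lot at about 1 µM POLRMT, with 1 µM TFB2M and 100 nM template. Your upstream DNA is long enough.
4. Raise the primer concentration until yield levels off, keeping it in excess over product.
5. Vary TFAM around 300 nM and take the best concentration, because too much inhibits.
6. Run a time course and choose a point in the linear phase, usually between 5 and 15 minutes.
7. Assay all three lots under those conditions, stopping electrophoresis while free primer is still on the gel.
8. Calculate run-off concentration as total primer concentration × run-off counts ÷ total lane counts, then divide by template concentration.

Expect roughly 5–10 transcripts per template from active enzyme. State the conditions on the certificate, and specify that the figure counts primed RNA only.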